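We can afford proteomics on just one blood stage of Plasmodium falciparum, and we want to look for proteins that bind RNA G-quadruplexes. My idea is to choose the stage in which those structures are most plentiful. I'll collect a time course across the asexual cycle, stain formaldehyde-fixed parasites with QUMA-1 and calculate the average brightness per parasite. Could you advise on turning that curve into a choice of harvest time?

First establish which fluorescence belongs to RNA, by adding DNase, RNase and buffer-only slides at every time point. In fixed P. falciparum, much QUMA-1 staining is DNase-sensitive and looks nuclear. Your raw curve could therefore peak where DNA is most plentiful and misdirect the proteomics. The evidence is limited and qualitative, so check your preparation rather than applying a correction.

Treat permeabilised slides at 37°C for 1 h with 0.12 U/µl DNase, with 5 U RNase A and 20 U RNase T1, or with buffer. Follow with three 5 min PBS washes, adding 1 µM QUMA-1 and 2 µg/ml DAPI to the third, and rinse in RNase-free water. Hold imaging settings constant, match stages across treatments, and verify DNA digestion by DAPI.

Rank the stages only by RNase-sensitive, DNase-resistant staining, which is candidate quadruplex signal. Harvest the stage that clearly leads on that measure. If the signal is too weak to rank, quadruplexes may still be present, so choose your stage on other grounds and leave total brightness out of the decision.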